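Seeing a blank influenza subtyping PCR from a European pig swab, you might decide that it held too little virus. Yet such swabs can be full of virus, and another viral gene amplifies well. The primers, validated mostly on bird viruses, probably match the pig lineages badly. So a signal can vanish because the target has changed form, while there is just as much of it.

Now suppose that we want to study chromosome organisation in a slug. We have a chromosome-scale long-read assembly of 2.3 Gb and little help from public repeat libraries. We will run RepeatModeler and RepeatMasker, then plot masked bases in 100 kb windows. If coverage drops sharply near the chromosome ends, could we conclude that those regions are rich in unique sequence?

Once more, we would be reading a weak signal as a scarce target. Our primers, so to speak, are a library aimed at interspersed elements and a built-in search for short tandem units. Long satellite arrays can slip past both, as the pig viruses do. And we know something that the analogy could not tell us: slug arrays can exceed 100 kb, especially near chromosome ends. An entire window could be repetitive and plot near zero. We might describe the chromosome backwards.

Before interpreting those dips, make a copy with the interspersed repeats hardmasked, and run standalone Tandem Repeats Finder. Allow periods up to 500, and see on one chromosome whether 2000 finds appreciably more. Merge the hits, then plot tandem and interspersed density separately. If arrays explain the dips, the tandem track should fill them, and self dot plots should reveal any periodicity left over. Be cautious about splitting the interspersed track into classes, because pipelines can agree on its total and divide it differently. For overall density, and for the softmasked genome you keep, use the union of both searches.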